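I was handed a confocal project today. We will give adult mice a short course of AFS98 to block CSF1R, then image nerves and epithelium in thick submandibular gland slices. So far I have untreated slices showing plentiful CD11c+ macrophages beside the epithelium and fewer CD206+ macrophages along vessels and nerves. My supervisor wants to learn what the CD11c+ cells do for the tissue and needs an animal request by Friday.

I need to know which cells disappear. Both subsets require CSF1R developmentally, yet brief blockade can affect them unequally. CD11c+ cells should drop sharply. CD206+ outcomes vary between labs, from relative sparing with lower intravenous doses to heavy loss with higher intraperitoneal ones, and the cause is untested. I'll budget for losing both, then pilot our regimen against isotype, counting each subset in slices and per gland by flow. Total counts would mostly track CD11c+ cells. Animal numbers stay provisional until then, and I'll claim selectivity only if both measurements show sparing.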